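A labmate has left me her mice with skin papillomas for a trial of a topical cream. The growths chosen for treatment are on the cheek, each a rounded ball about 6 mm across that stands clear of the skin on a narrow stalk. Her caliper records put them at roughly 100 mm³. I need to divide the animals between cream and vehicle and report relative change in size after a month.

Rejecting these baselines just because they come from cheeks would throw away usable measurements. The readings to distrust are those from small tumors embedded in cheek muscle. There the instrument spans normal tissue as well, and can show 100 mm³ when almost nothing has grown. For those I would want imaging, or a fixed allocation day and no ratios.

My growths stand on stalks. I can see their edges and close the jaws on the papilloma alone, so no muscle enters the reading. The normal routine applies.

I will measure the length and perpendicular width of each growth without compressing it, and calculate length × width²/2, which is reasonable for a rounded shape. Next I will order the mice by size and toss a coin within each adjacent pair to assign cream or vehicle. Weekly readings will go on fresh sheets, with treatment coded, and I will note any growth that flattens or detaches. At the end of the month I will divide each volume by its starting value and compare the arms.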